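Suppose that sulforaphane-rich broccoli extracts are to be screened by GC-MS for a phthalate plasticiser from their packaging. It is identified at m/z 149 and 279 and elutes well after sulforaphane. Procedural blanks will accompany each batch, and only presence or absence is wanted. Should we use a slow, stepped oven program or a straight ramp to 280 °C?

Laboratory phthalate contamination is the familiar worry, but the blanks will reveal it.

Less obviously, a fragile constituent will be heated during analysis, which can create forms that the sample never contained. Replacing the metals in the enzyme SOD1 can similarly introduce oxidised cysteines. Here sulforaphane may well decompose in the column, giving a broad hump of 3-butenyl isothiocyanate just before its peak. Anyone measuring it should hold the oven at 150 °C until it elutes.

To mislead this screen, however, the reaction would have to create, consume or conceal the plasticiser. The product has a mass of only 113, too small to give either ion, and emerges before the plasticiser arrives. Choose the quicker straight ramp, and identify the phthalate by its retention time and ions as usual.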